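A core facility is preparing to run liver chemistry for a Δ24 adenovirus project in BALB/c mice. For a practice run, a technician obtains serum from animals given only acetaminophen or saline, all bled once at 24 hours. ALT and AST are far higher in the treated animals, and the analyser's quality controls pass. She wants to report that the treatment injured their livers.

1. When would this project need two bleeds?

After intravenous adenovirus, sample at about 12 hours for capsid-associated Kupffer cell death and at 48–72 hours for injury linked to viral gene expression. Laboratories report differing patterns, so pilot that timing.

2. Does that reasoning apply to these samples?

It does not. These animals received acetaminophen or saline, so neither capsids nor viral genes were present.

3. What should she do?

She should compare the groups as usual, for example with Welch's t-test on log-transformed values, and report liver injury at 24 hours.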